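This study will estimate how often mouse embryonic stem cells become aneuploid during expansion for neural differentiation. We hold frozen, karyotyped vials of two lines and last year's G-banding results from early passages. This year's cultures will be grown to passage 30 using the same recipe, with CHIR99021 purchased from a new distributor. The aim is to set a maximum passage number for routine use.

Comparing this year's late passages with last year's early ones would confound culture age with inhibitor source. In rat ES cells, a different CHIR99021 product of comparable labelled purity can roughly double aneuploidy, or worse, over about three passages without obvious signs in the dish. That evidence is sparse, and whether mouse cells respond likewise is unknown, so we will test the source first.

Stocks will remain frozen while one vial per line is divided between the previous and new products, with everything else held constant. After at least three passages, a blinded scorer will assess 55 G-banded metaphases per culture.

For each line, we will report the difference in euploid proportions, p₁ − p₂ (previous minus new), with the margin 1.96 × √[p₁(1 − p₁)/n₁ + p₂(1 − p₂)/n₂], where n counts metaphases. Our chosen acceptance criteria are at least 70% euploidy and an upper confidence limit below 20 points. Ambiguous results will prompt further scoring, and failure will mean expanding unexposed cells in the previous product. Passage effects will then be estimated within one recorded supplier and lot, against a newly measured baseline.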